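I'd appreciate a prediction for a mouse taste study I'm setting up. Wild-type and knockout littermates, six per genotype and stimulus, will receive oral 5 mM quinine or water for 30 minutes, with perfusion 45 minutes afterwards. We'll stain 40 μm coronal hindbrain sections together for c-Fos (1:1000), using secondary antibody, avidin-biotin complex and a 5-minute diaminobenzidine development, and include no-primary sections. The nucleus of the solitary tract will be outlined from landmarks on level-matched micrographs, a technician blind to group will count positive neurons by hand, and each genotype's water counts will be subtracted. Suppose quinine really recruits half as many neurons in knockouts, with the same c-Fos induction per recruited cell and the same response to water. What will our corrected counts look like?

Subtracting the water counts removes the shared background and leaves the neurons recruited by quinine. Hand counting does involve judgement about faint nuclei, but that would distort the comparison only if the threshold or staining intensity differed between genotypes. Here, one blinded technician scores sections stained together, and recruited cells make equal amounts of c-Fos. A strict or lenient eye will therefore miss about the same proportion in both groups, changing the absolute numbers while preserving their ratio.

Raw quinine counts will differ by less than twofold because they include background. Your corrected knockout counts should be about half the wild-type values, with some scatter from using six mice per group.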